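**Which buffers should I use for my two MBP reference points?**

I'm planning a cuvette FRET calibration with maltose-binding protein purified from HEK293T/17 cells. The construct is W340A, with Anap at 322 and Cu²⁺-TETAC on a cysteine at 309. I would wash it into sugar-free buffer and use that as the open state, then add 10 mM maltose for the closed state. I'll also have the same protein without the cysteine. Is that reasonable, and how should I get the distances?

**Best answer:** Yes, those are the right two conditions.

The preparation that causes trouble is Anap-labeled MBP with a wild-type pocket. Coming out of HEK293T/17 cells, it can give a closed reading that survives long washes and ion exchange and does not budge with maltose. People using that version have to demonstrate a maltose response before calling anything open.

Your construct carries W340A, which is exactly what they would change to. The purified mutant reads open in sugar-free buffer and closes reproducibly when maltose is added. That holds whatever the explanation for the wild-type behavior turns out to be, so you have no need for refolding, a different host or a search for bound sugars.

Here is how to run it:

1. Split the protein into a sugar-free portion and a portion with 10 mM maltose. Split the cysteine-free control in the same way.

2. Read Anap fluorescence in each, add Cu²⁺-TETAC, and read again once the signal is steady. Subtract buffer blanks and allow for dilution.

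3. Divide each final reading by its starting reading. Call the result A for the cysteine construct and B for the control in the same buffer. Then E = 1 − A/B, which removes quenching unrelated to your acceptor site.

4. Convert each efficiency with r = R₀(1/E − 1)^(1/6), using the Förster distance for Anap and Cu²⁺-TETAC as R₀.

5. Compare the sugar-free distance with the open structure and the maltose distance with the closed one. Agreement within about 2 Å is typical.

Your pair moves apart on closure, by about 4 Å in the crystal structures, so you will see less quenching in maltose. The calculated change often comes out a little smaller than that.

Keep the full 10 mM. The mutant's apparent affinity is about 0.3 mM, so dropping to 1 mM would leave more than a fifth of it empty. Go ahead with the two buffers you have chosen.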